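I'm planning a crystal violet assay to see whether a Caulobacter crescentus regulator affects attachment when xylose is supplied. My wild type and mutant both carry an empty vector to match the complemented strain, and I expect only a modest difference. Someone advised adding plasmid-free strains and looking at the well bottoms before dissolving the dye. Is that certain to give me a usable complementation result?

No. Plasmid-free strains reveal a difference hidden by the vector, whatever the cause, but they don't repair the complementation comparison. Looking at bottoms gives no effect size.

In static Shewanella algae cultures, an empty vector raises baseline biofilm enough to hide a roughly twofold response. For Caulobacter this is unsettled, so include the cheap controls.

Run both pairs and the complemented strain with and without xylose. Photograph bottoms and rings separately, then dissolve and read. Use all totals if the pairs agree, and otherwise take the mutant's phenotype from the plasmid-free pair.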